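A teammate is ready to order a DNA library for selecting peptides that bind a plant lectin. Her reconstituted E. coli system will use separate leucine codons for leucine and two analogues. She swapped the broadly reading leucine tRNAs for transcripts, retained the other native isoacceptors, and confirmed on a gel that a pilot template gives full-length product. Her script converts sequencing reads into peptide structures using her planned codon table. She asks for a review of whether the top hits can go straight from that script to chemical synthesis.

The residue placed at a codon depends on competition among all the charged tRNAs able to read it. A sequencing read therefore identifies a peptide only when one reader dominates each codon. The gel cannot establish this, since a chain with the wrong residue is still full length. She could end up synthesizing compounds that were never the binders.

Her retained native tRNAs are the chief risk. They can outcompete a correctly paired transcript despite a mismatch, probably helped by their modifications. Before ordering the library, she should make every competing leucine tRNA a transcript and use hyperaccurate S12 ribosomes. Both changes matter. Transcripts can misread on ordinary ribosomes, while hyperaccurate ones reject anticodon G opposite a third-position A but still let anticodon C through.

She can then establish the table that her script needs.

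1. Load each transcript separately with its own leucine isotopologue, and combine them.
2. Verify equal charged amounts by mass spectrometry of a derivatized, nuclease P1-digested aliquot.
3. Run a reporter for each codon at 37 °C for 30 minutes, using about 5 µM per tRNA. Withhold free leucine and leucyl-tRNA synthetase to stop recharging.
4. Correct peaks within four daltons for natural isotope overlap, and calculate share = corrected intensity / total corrected intensity. Look hardest at A-ending codons.
5. Allocate codons to clear winners, leave heavily shared codons out of the library, and confirm the mass of a peptide that uses the assignments together.
6. Repeat the fidelity check with the analogues, which may upset the balance. Begin around 10–15 µM per tRNA and increase an outcompeted one toward 30 µM.

She should plan library coverage for yields as low as a fifth of canonical translation. Support for this approach is limited to leucine and valine in vitro, with little on hybrids, so her own mass checks should decide whether the script can be trusted.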